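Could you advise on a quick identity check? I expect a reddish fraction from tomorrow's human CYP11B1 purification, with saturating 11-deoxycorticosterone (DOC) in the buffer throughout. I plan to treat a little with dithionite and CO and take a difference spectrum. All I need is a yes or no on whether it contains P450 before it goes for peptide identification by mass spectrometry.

Look for a peak near 448 nm that appears when you add CO to the reduced sample. That answers your question, and you can get it in your present buffer.

DOC becomes a concern when someone converts the height of that peak into a concentration. Dithionite reduces only a portion of DOC-saturated CYP11B1, and the calculated amount can be too small, most likely because the portion still ferric takes up no CO. For work needing full conversion, I would start from substrate-free enzyme in 5 mM Cymal-5. You only need to establish presence, and the portion that does reduce still gives the characteristic band.

Put some of the fraction in a cuvette, add a few grains of fresh dithionite, mix and record the baseline. Bubble CO gently in a fume hood, then scan from 400 to 500 nm against that baseline. There is no need to strip out the steroid or change detergent. If the band appears near 448 nm, record the fraction as containing P450 and send it for mass spectrometry.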